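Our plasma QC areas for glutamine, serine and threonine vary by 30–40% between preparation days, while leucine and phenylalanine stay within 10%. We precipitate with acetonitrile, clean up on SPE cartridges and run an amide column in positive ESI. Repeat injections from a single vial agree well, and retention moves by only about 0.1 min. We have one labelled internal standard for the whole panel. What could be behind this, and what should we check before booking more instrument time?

My best bet is variable salt carryover from SPE. Sodium can elute near these three on amide columns, suppressing their protonated ions, and one internal standard cannot correct that. Variable SPE recovery comes next, since polar amino acids break through easily.

1. Check existing full scans, if available, for sodium formate clusters (m/z 91, 159 and 227). More of these on low days implicates salt. Don't judge by sodium adduct areas, which can rise as salt falls, probably because suppression eases.
2. Prepare plasma unspiked, spiked before SPE and spiked afterwards, plus neat standards, for one short run. Poor post-SPE response means suppression, while a before/after gap means losses.
3. Standardise loading pH, wash volume, flow and reconstitution.
4. Order labelled glutamine, serine and threonine to add before precipitation, which corrects both problems.

Include a precipitation-only extract diluted fivefold. If that proves steadier, drop the SPE.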